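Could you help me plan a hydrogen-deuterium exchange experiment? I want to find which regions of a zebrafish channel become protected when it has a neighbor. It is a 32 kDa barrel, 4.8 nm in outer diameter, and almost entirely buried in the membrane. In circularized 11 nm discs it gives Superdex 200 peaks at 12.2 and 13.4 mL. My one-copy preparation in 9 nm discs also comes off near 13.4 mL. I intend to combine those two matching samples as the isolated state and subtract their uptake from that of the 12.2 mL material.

Keep all three samples apart, and treat the 13.4 mL peak from the 11 nm discs as the likely two-copy state until you have counted. A circular belt cannot grow to admit another barrel, so lipid gives way. The resulting particle can be as compact as a one-copy disc with a shorter scaffold. Your plan could thus mix the two states and reverse the sign of the protection.

1. Compare widths. Subtracting 2 nm from the disc diameter leaves 9 nm of bilayer. Your pair spans 9.6 nm, which predicts an oval with little lipid.

2. Work out the lipid remaining with N = 2(A − nP)/a. The area within the belt, A, is about 64 nm². The footprint P, pore included, is about 18 nm², n is the number of copies, and a is 0.6 nm² per lipid. You get roughly 150 lipids for one copy and 90 for two, or fewer once the disc deforms.

3. Weigh the exchange. The second barrel costs about 40 kDa of lipid and brings 32 kDa of protein, with almost no bulk outside the membrane. This supports the reversed assignment, although the precedent is slim and the mechanism is inferred.

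4. Count barrels in cryo-EM class averages of each peak. Also run a gel with known amounts of channel and scaffold, and double their molar ratio, because each disc has two belts. Total mass may be too similar to distinguish the species.

5. Inspect the 9 nm preparation for its true diameter, lipid density and any loss of the channel's internal features. Tight discs can shrink and may alter conformation, which you could mistake for an effect of the neighbor.

6. Run the exchange on the two verified 11 nm pools, and subtract one-copy uptake from two-copy uptake. Interpret the differences knowing that the pools also differ in lipid content.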